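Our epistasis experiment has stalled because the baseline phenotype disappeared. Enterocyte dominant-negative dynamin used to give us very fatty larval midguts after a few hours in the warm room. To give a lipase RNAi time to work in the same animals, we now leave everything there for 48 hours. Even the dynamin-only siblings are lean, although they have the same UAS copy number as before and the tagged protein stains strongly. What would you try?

I'd shorten the dynamin block to about 6 hours. Its fat retention is transient: droplets build up within 3 to 6 hours but are strongly reduced by 24. Export fails early, and uptake may fail later, though that explanation is untested.

1. Sample dynamin-only larvae and driver-only controls at 0, 3, 6, 9, 24 and 48 hours, since stage and diet may shift the window. Give blue food for each final half hour. Early fat that fades as feeding drops suggests starvation contributes.
2. Compare stages, because warmth speeds development towards wandering. Shift younger larvae if necessary.
3. Check DAPI and junction staining for epithelial damage, which also calls for a shorter block.

For the epistasis, separate the timings. With shibire-ts, drop any GAL80ts, express the RNAi throughout at a permissive temperature, verify knockdown, then shift for a few hours. With a constitutively dominant-negative allele, keep the short induction and use a lipase mutant, or move one transgene to LexA control.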